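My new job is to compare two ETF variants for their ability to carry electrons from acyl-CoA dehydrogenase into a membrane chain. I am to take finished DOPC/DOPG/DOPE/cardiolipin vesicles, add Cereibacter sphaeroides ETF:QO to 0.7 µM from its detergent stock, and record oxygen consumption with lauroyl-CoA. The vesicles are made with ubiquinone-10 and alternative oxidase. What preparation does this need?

The dose makes me pause, because 0.7 µM is in the range where ETF:QO impairs ATP synthesis if added to completed vesicles carrying bo3 oxidase and ATP synthase. That happens from about 0.5 µM. If I needed ATP, I would build all three proteins in before taking out the detergent.

My terminal enzyme, though, is alternative oxidase. It reoxidizes quinol without needing a proton gradient, and there is no ATP synthesis here to lose. Directly added ETF:QO transfers electrons in this chain, which is exactly what I want to measure.

My effort should go into a fair comparison. I will use a single vesicle batch, hold ETF:QO and dehydrogenase constant, and test both variants over the same concentration range. Each run needs a baseline before the lauroyl-CoA goes in, and a blank without ETF will show uptake that does not depend on it. I will add ETF:QO straight to the existing vesicles and compare the corrected initial slopes.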